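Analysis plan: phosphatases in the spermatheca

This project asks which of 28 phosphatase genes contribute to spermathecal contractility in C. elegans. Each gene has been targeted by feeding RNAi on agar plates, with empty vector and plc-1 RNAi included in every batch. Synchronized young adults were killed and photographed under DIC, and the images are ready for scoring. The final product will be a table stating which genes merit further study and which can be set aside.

We will use occupancy to advance genes, and will set none aside without filming ovulation in immobilized animals. Knockdowns that look normal in crawling worms can fail most transits under immobilization. Body movement may assist expulsion, so scoring additional killed worms is no dependable remedy.

1. We will score the fraction of occupied spermathecae, expecting nearly 100% for plc-1. Genes with embryo fragments or occupancy above empty vector will advance.
2. The remaining genes will be filmed, beginning with paralogs and pathway partners of hits. Any we cannot reach will be labeled unresolved.
3. Live young adults will be mounted on 5% agarose with 0.05 µm polystyrene beads. We will record the first ovulation, or otherwise the second or third, under DIC at one frame per second until exit or for 30 minutes. Unless controls almost always finish, we will correct the mounting before continuing.
4. Outcomes will be classified as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open. All unfinished transits will count as failures.
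5. Entry will be timed from its start to distal neck closure, dwell from neck closure to valve opening, and exit from valve opening to closure behind the embryo. Negative dwell times will be kept.
6. The probability of seeing no failures in n animals at failure rate p is (1 − p)^n. To detect a 30% rate, we will film nine animals per gene, accepting about a 4% risk. Any abnormality will raise this to fifteen.
7. We will compare failures with identically mounted controls by Fisher's exact test, and also compare timings. Only genes normal in both assays will be set aside, with the caveat that knockdown may be incomplete.

The table will show both assays, since slow but successful transit also raises occupancy. Hits found only by filming will be called defective under immobilization. Their frequency is unknown, and sensitivity to mounting could also explain them.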